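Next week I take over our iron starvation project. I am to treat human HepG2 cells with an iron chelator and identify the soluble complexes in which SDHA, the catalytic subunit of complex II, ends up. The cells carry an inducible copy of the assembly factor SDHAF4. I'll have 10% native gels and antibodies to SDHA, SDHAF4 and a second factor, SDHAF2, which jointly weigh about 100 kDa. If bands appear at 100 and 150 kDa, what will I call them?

I should run purified proteins and known complexes on the same gel as the extract, and name bands from those positions together with a binding test. On 10% native gels of purified human proteins, SDHA–SDHAF4 and SDHA–SDHAF2–SDHAF4 both travel near 150 kDa. The 100 kDa region holds SDHA–SDHAF2, free SDHA and one SDHAF4 oligomer. Should that carry over to HepG2 cells, arithmetic would put the three-protein complex in the wrong band. Some labs find all three complexes below 100 kDa, so my own gel has to supply the positions.

First, I'll prepare the three complexes and verify what each contains. I'll keep them cold so that transient ones survive.

Second, I'll load them with SDHA alone, SDHAF2 alone, serial dilutions of SDHAF4, and treated and untreated extracts. I'll blot uncut lanes for every component.

Third, I'll compare positions. If a standard runs away from its calculated mass, I'll start by trying its observed position as my guide. A match is only support, since a cellular complex can include other partners. If there is neither a shift nor a ladder, summed masses will serve, except where a free partner overlaps.

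Fourth, if pure SDHAF4 forms a ladder, I'll run it on an SDS gel and stain for total protein. One band would indicate that the rungs are self-oligomers. Where a rung coincides with a cellular band, I'll knock out SDHA and adjust induction to keep SDHAF4 comparable. Loss of that SDHAF4 signal would favor binding, while persistence would argue against it.

Fifth, I'll co-immunoprecipitate from both extracts, probing for SDHAF2 as well, since position may not separate the two SDHAF4 complexes.

If the project later extends to membrane proteins, I'll spike their standards into extract to equalize detergent and lipid. For now, I'll start the purifications and label only the bands on which gel and pull-down concur.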